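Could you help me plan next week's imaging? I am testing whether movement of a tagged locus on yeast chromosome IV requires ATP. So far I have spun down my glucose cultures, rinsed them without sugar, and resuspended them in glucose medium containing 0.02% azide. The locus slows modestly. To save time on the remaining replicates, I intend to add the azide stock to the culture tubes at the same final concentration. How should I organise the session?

Keep your rinses, because dropping them changes the treatment. Direct addition could roughly double the slowing at the same dose, probably by acidifying the cytosol more, and that could pass for stronger ATP dependence. If you must switch, split one culture and run both routes together, with untreated and washed-then-refed controls at the same medium pH. Image after 30 minutes, and measure ATP, cytosolic pH and volume for each. Report the routes separately. The size of the gap is known for only one locus, so this also checks it for yours.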